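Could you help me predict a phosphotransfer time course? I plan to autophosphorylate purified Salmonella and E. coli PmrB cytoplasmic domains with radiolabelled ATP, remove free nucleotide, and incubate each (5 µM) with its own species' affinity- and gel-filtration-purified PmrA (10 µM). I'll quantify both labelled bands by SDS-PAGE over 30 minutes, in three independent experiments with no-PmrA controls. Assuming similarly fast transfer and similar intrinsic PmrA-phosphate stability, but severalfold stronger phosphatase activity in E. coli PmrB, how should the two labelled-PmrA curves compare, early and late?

Picture a PmrA molecule just after mixing. It meets phosphorylated PmrB and acquires label at about the same rate in either tube. Over the following minutes, it increasingly meets PmrB that has already given up its phosphate and can act as a phosphatase. With free ATP gone, any label released as inorganic phosphate is lost for good, so you are watching a single pulse.

Could removing nucleotide also weaken that phosphatase? ADP stimulates this activity in some sensor kinases, so both decays might be slower than with nucleotide present. However, it would have to selectively erase a severalfold difference to change your comparison, and nothing here suggests that. PmrA could also keep losing phosphate while a sample waits, but immediate SDS quenching stops the enzymatic reaction, and keeping samples cold and unboiled limits chemical loss.

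I would expect similar initial rises as both PmrB bands fade. E. coli PmrA should then peak somewhat earlier and lower and decline faster, while Salmonella PmrA stays labelled longer and is clearly higher at late times. Include samples within the first minute to catch the shared rise. Your no-PmrA controls should retain most of their label.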